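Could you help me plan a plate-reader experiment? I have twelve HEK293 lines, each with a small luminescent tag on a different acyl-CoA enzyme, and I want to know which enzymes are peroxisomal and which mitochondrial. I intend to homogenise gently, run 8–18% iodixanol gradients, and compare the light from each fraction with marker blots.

Try finely stepped differential centrifugation on one line first: clear at 200 × g, collect nine pellets at forces rising to 120,000 × g, and retain the supernatant. Your gradient distinguishes these organelles in gently lysed osteosarcoma cells, and resolves more overall, but pelleting parts them better there.

Check this in HEK293, since findings vary between labs. In mouse liver, denser iodixanol after pelleting works well. Probe for both organelles, endoplasmic reticulum, lysosomes and endosomes, which can mimic peroxisomes. If both targets are reproducibly distinct, process all twelve lines. Otherwise, test the denser route.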